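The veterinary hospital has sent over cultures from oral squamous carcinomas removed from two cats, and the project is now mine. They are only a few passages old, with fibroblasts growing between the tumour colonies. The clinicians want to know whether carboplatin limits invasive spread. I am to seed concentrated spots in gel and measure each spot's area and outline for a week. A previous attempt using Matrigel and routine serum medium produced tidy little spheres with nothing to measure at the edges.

What matters most is that the cats' fibroblasts are coming along with the tumour cells. If I add collagen I to coax out invasion, I hand them fibres to pull on. With comparable human cultures, that can mean a destroyed gel in five days or so, and I have no reason to expect feline fibroblasts to be gentler. A contracted spot could also make carboplatin look effective. I will therefore pick the gel for durability, using only Matrigel at 4 mg/mL, and supply the push to invade in the feed.

I will start by raising fibroblasts from these tumours, preferably myofibroblastic ones at about passage four, in DMEM/F12 containing 10% fetal bovine serum. At 80–90% confluence I will take off their medium, clear it by centrifugation and 0.22 µm filtration, and put a pooled stock at −80°C. For use, it gets diluted 1:1 with complete Endothelial Cell Growth Medium 2.

Next I will lay 30 µL of gel in each well of a 96-well imaging plate. Two hours later I will add 10 µL more and deliver 5,000 cells in 5 µL into the middle before it hardens. Keeping them together matters, since spreading them out gives small, sluggish structures. Then the mixed medium goes on, with changes provisionally every second or third day.

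From the photographs I will take area and complexity, which is perimeter²/(4π × area) and equals one for a perfect circle.

The basis for all this is a small amount of human work, so I must check that it transfers to cats. Drug-free wells from each animal will run all seven days while I watch for gel pulling away and fibroblasts colonising the bottom. I will finish with E-cadherin and vimentin antibodies that recognise the feline proteins, to see whether both populations lasted, without scoring double-positive cells as fibroblasts. If those wells invade and hold together, I can start the carboplatin plates.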